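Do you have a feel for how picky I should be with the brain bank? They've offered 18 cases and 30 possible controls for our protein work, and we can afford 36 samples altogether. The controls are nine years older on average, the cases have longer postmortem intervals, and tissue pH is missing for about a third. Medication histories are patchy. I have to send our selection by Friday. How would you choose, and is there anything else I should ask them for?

Be picky about controls. I'd take all 18 cases, unless diagnosis or tissue quality is doubtful, and choose 18 controls matched on age, postmortem interval and sex. That means favouring younger controls with longer intervals, ideally within five years and six hours. If those conflict, prioritise age for aggregation work and interval for phosphoproteins, then adjust for the remainder statistically.

Don't exclude for missing pH, which you can measure on a small piece, or for patchy medication records.

Ask today for neuropathology reports (including controls), cause of death, agonal state, RNA integrity, storage time, previous thaws and any toxicology. Confirm that everyone has frozen tissue from the same subregion, and send three or four ranked reserves with Friday's list.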